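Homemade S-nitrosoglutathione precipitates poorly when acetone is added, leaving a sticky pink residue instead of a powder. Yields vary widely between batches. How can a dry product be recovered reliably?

Most likely there is too much water left when the product comes out, so it oils instead of forming a solid. Keep the reaction concentrated and let GSNO precipitate from the cold acid before adding acetone.

1. Dissolve 1.53 g (5 mmol) of reduced glutathione in 8 mL of water plus 2.5 mL of 2 M HCl. Cool on ice and cover with foil.
2. In a fume hood, add 0.345 g (5 mmol) of sodium nitrite in one portion.
3. Stir on ice for 40 minutes. If no pink solid appears, scratch the flask or seed it with a good batch.
4. Slowly add 10 mL of cold acetone and stir for another 10 minutes. Flooding it with acetone encourages gum.
5. Filter under suction. Wash with five 1 mL portions of ice-cold water, then three 10 mL portions each of acetone and ether. Measure the water, since generous washes dissolve product.
6. Dry under vacuum in the dark without heat, and store desiccated at −20 °C or below.

Yields around 70% are reasonable. If you already work at this concentration, check the acid next. The pH after nitrite addition should be around 2, because GSNO becomes more soluble on either side. A deeply red filtrate means product stayed dissolved, pointing to volume or pH. Fading colour with persistent bubbling suggests decomposition, so improve the cooling, use high-purity water and avoid metal spatulas.

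To rescue a sticky batch, decant the liquid and grind the residue under fresh, cold, dry acetone, replacing it until you have a powder. Failing that, dissolve it in cold water and freeze-dry in the dark, bearing in mind that any salt remains.

Check each batch at 335 nm using an extinction coefficient of about 920 M⁻¹ cm⁻¹. Trapped water and salt inflate the weight and may explain some of your yield variation.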